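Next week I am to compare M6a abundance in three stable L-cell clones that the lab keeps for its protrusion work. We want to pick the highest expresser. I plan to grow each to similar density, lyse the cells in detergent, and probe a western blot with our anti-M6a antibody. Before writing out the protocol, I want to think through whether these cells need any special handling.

The handling concern with this protein arises when antibody meets living cells. One anti-M6a antibody, at least, collapses tubules within tens of seconds, so for imaging I would fix before adding it. Measuring those tubules would also mean tracing a tag and checking their survival through fixation.

Here the cells are lysed before they encounter any antibody, and the readout is a band. There is no shape left to preserve, so an ordinary quantitative western will answer the question.

1. I will harvest the three clones at similar density, with parental L cells as a negative control, and rinse them in cold PBS.
2. I will lyse on ice in a detergent buffer suitable for membrane proteins, with protease inhibitors, and clear the lysates by centrifugation.
3. After measuring protein concentration, I will prepare equal amounts in sample buffer. I will warm them gently, since boiling can aggregate proteins that cross the membrane several times.
4. All clones will go on the same gel, beside a dilution series of one lysate to show where signal is proportional to loading.
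5. After transfer, I will record a total-protein stain, block the membrane, and apply the primary antibody under the supplier's conditions for blotting. Washes, secondary antibody and further washes will follow.
6. I will capture unsaturated images, identify the M6a signal by its size and by comparison with the parental lane, and subtract local background.
7. Each M6a value will be divided by the total-protein signal in its lane. I will repeat the procedure with independently grown cultures to see whether the order of the clones holds.

Nothing in this job calls for fixing the cells or imaging them alive first. I will run the blot as planned and select the clone with the highest reproducible normalised signal.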